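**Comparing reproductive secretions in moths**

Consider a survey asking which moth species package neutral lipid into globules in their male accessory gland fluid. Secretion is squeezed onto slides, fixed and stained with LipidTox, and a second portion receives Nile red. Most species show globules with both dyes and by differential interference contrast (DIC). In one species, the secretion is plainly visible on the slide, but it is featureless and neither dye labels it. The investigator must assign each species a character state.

The meaning of a negative stain depends on whether dye could reach the material. When glands are stained whole, the wall may exclude dye in some species, and a dark lumen remains unknown until glands are opened and restained. In this survey, the secretion was removed from the gland before staining. No wall stood in the way, so the slides can be read at face value, with no puncturing experiment.

Scoring follows ordinary practice. Locate the secretion in transmitted light, then compare fluorescence at matched settings with a positive species processed alongside it. Assign present wherever globules stain for neutral lipid. Assign absent where retained secretion is negative with both dyes and DIC reveals no comparable bodies. Reserve unknown for lost samples or disagreement among methods.

The featureless secretion meets the conditions for absence, and that state can be used in the comparative analysis. It should be reported as containing no detectable neutral lipid structures, since the procedure does not rule out polar lipid or lipid too finely dispersed to resolve.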